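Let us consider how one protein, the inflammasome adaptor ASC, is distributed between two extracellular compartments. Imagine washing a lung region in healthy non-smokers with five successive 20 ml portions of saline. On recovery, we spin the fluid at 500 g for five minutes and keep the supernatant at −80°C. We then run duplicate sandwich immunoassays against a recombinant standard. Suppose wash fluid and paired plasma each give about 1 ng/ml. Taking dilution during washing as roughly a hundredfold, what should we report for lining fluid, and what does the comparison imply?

Lavage mixes a small volume of lining fluid into a large volume of saline, so we multiply the measured concentration by the dilution factor. Plasma needs no such correction. Our gentle spin removes intact cells before freezing could release their ASC. We therefore report roughly 100 ng/ml in lining fluid, alongside the measured 1 ng/ml and the assumed dilution. That dilution is approximate, but even a threefold overestimate would leave lining fluid about thirty times richer than plasma. Extracellular ASC is thus on the order of a hundred times more concentrated at the healthy lung surface, which points to local release, since passive leakage from blood would not build such a gradient.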